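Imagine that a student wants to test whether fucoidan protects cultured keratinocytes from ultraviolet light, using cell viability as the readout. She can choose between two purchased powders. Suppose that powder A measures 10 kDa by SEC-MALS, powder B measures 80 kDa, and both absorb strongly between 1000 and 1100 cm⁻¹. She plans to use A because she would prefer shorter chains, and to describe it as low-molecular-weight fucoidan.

Molecular weight and carbohydrate bands do not identify fucoidan. A powder can show both while having almost no sulfur, no detectable fucose and mannitol as its only detectable sugar.

Question 1. What should she check first?

She should record ATR-FTIR spectra of both dry powders and set aside any without a sulfate band at 1210–1260 cm⁻¹. Size alone neither clears nor condemns A.

Question 2. If the band appears, what comes next?

She needs composition, since glucose-rich powders also have that band. She should hydrolyze 10 mg in 2 M trifluoroacetic acid for 2 hours at 120 °C, dry and redissolve it, and run HPAEC-PAD with a mannitol standard included. Combustion analysis supplies carbon and sulfur.

Question 3. Suppose A lacks the band, while B has 40% fucose among its sugars, 27% carbon and 10.8% sulfur. Which should she use?

Assuming six-carbon residues and all sulfur as bound sulfate, B carries 2.25 × (10.8/27) = 0.9 sulfate per sugar. With fucose also a major sugar, it qualifies. She should set A aside and test B.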